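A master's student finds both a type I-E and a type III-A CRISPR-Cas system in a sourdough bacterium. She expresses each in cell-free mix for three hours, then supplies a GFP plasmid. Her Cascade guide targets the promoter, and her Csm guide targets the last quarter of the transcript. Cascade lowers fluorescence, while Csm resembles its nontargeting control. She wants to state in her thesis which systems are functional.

**1. Does the Cascade result show that her procedure suits Csm?**

It does not. Prior expression deepens Cascade repression but can make active Csm appear inactive. Her late target is a second possible reason for the negative, so she cannot yet judge that system.

**2. What should she change first, and what next?**

She should first repeat the assay with all plasmids added at once, using 1 nM Csm plasmid and 0.5 nM reporter, and read for 16 hours at 29°C. Next she should try several early targets whose flanks do not pair with the crRNA tag. She needs nontargeting, template-strand and mix-only controls in three independent experiments. Relative expression is (targeting − mix alone)/(nontargeting − mix alone). A reproducible drop, with the template-strand value near one, supports RNA-directed activity in extract.

**3. How firm is the timing rule?**

It is a starting default with a narrow evidence base and no established mechanism. She can check it by running an effective guide both ways, normalizing each to its own nontargeting reaction.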